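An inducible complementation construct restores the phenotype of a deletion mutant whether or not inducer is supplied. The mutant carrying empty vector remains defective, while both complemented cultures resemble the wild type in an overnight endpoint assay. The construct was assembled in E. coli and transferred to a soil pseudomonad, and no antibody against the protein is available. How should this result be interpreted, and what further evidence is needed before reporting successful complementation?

The likeliest explanation is real complementation from leaky expression. Promoters that are tight in E. coli often leak in pseudomonads, and a little protein from a multicopy plasmid can be enough. The defective empty-vector control shows that rescue tracks with the insert, so you can report that, but you cannot yet claim inducer dependence. An overnight endpoint may also hide slower, partial rescue without inducer.

I would gather the following, in this order.

1. Run a time course with wild type and mutant, both carrying empty vector, alongside the complemented strain at zero, low and full inducer. Use three independent transformants, matched starting densities and precultures that have never seen inducer. Different rates would show that the endpoint was saturated.
2. Confirm by PCR that the complemented strain still has the chromosomal deletion, using a primer outside the cloned region, and sequence the recovered plasmid. This excludes a strain mix-up and reveals a damaged repressor or a native promoter carried in with the insert.
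3. Measure transcript by RT-qPCR in wild type, mutant and both complemented cultures, with controls lacking reverse transcriptase, since plasmid DNA readily gives false signal. Uninduced levels near or above wild type would explain your result. If you are using a Tet cassette in P. putida, it may be almost fully on without inducer, even at low copy. This varies between designs and labs, so check whether inducer raises the transcript at all.
4. Test the same construct with an early stop codon or a catalytic mutation. Loss of rescue shows that functional protein is responsible, with no antibody needed. Curing the plasmid should also restore the defect, which excludes a suppressor.

The first two, with the empty-vector result, are usually enough for a basic complementation claim. If expression is far above wild type, insert a single copy under its native promoter using mini-Tn7, since overexpression can mask an unrelated defect. If you need a true off state, combine single copy with a weaker ribosome binding site or a tighter system such as RhaRS/PrhaB.

Suitable wording would be: "The defect was complemented in trans with or without inducer, consistent with basal expression."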